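Staining a gene's RNA is meant to show where in the nucleus that gene is working. With the H19 transcript in fetal muscle, however, the spot often sits well away from either copy, perhaps having drifted after synthesis. You can detect a product perfectly and still be wrong about its birthplace.

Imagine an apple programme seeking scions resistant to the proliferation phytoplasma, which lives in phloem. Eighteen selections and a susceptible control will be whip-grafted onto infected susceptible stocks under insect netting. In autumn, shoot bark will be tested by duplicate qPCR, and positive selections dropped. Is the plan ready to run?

Notice that it equates being found somewhere with being produced there, which fails whenever material can move in from next door. The bark signal is our spot, and the true source may be the stock. We could be throwing away resistant apples for their rootstocks' bacteria.

That needs checking in apple. But citrus scions on Liberibacter-infected stocks can carry bacterial DNA to the stem tip, probably by import, while leaves test negative and budwood transmits nothing. So amend the rule: positive bark alone means unresolved. Test leaves repeatedly, graft tip wood onto healthy susceptible trees, and finally force regrowth and test that. A scion merely receiving bacteria should stay negative by these measures while the control turns positive, and you should keep it.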